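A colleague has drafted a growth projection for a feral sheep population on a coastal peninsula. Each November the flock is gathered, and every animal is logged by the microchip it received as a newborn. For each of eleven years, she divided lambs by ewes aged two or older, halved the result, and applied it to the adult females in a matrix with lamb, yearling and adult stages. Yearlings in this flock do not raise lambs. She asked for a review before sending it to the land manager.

Keep the recruitment calculation as it is. Lambs per adult ewe is the right quantity for these records, and adult females are the right animals to multiply it by.

That calculation runs low when sheep are classified by sight, because yearlings of either sex can pass for ewes and swell the denominator by a different amount in each survey. Such counts call for pooling yearlings with ewes and compensating in the matrix. Here, every sheep is identified by a chip fitted at birth, so its appearance has no bearing on its age class. Adding a yearling contribution to her adult-only ratio would create lambs that do not exist.

With R as next November's lambs per adult ewe, and SY and SA as annual yearling and adult survival, the top row should read [0, 0.5 × R × SY, 0.5 × R × SA]. The middle entry belongs there because surviving yearlings will be adults at that gathering. If her row matches, the recruitment section is ready to send.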